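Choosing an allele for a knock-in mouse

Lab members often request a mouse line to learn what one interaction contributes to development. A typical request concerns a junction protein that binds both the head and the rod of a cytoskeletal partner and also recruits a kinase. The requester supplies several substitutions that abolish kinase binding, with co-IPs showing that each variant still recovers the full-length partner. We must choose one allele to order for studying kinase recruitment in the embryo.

1. Build partner constructs lacking the head site or the rod site before ordering anything. Intact partner can precipitate through just one site, so the submitted blots may pass an allele with two defects. Every phenotype in that mouse would be ambiguous.
2. Run wild type and each candidate against both constructs and the intact partner, with comparable inputs. This comparison decides the order, because each deletion makes binding depend on the remaining contact. Redesign any construct that wild type cannot bind.
3. Test the substitutions in the complete isoform that the mouse will express. Selectivity seen in an isolated domain may not carry over.
4. Choose a candidate that loses the kinase and keeps both contacts. Pull-downs from overexpressing cells can miss weakened binding, so measure affinity with purified proteins if the choice is close.
5. If every candidate loses a contact, screen more substitutions. If such an allele must be used, record both defects, since its phenotypes could arise from lost kinase recruitment, altered cytoskeletal attachment or both.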